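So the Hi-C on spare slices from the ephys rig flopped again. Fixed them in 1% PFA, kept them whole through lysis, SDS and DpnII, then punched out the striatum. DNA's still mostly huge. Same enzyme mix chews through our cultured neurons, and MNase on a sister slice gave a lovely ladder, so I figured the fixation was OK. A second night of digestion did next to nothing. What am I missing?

My best bet is that DpnII isn't reaching most of the slice. Ephys slices are usually around 300 µm thick, and restriction digestion in crosslinked tissue can be poor above about 10 µm. MNase is much smaller and can digest where DpnII can't, so the ladder doesn't establish access, and the failed second night argues against simply needing more time.

I'd punch out the striatum first, Dounce it in cold lysis buffer with 0.2% Igepal, and check for free nuclei with DAPI. Filter at 40 µm, pellet and follow your cultured neuron protocol. Pool punches and use low-bind tubes to limit losses. If you need to digest in tissue, fix in 1% PFA for four hours at 17°C so it's firm enough to cut 8 to 10 µm vibratome sections. Give those 1.2% SDS for an hour at 65°C, quench with Triton, and confirm cutting on a gel.

The other candidate is poor SDS exchange, leaving chromatin unopened or residual SDS inhibiting the enzyme. On nuclei, use 0.5% SDS for 10 minutes at 62°C, then dilute and quench with a tenfold excess of Triton for 15 minutes at 37°C.

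To check, digest one punch whole and a matched one as nuclei, then reverse crosslinks and run them beside undigested DNA. If only the nuclei drop to a smear of a few kb and below, the intact tissue was the obstacle. If both stay huge, try nuclei from a fresh slice fixed for just 10 minutes and promptly quenched, since moderately overfixed chromatin can still give an MNase ladder.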